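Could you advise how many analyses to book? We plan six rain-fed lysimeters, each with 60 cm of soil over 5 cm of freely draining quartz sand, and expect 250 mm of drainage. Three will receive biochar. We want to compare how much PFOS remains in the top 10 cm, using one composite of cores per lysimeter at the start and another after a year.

Your sand made me pause, since a supposedly passive layer with a large internal surface can store dilute compounds passing through it. Drained sand holds PFOS at its air-water interfaces, delaying it by roughly 65 mm of drainage per centimetre. Yours could well keep much of the year's release out of the bottles.

That only misleads someone who measures downstream, though. You are measuring soil half a metre above the bed, and PFOS that has left it is equally absent whether it ends up in sand or leachate.

Keep the design, and book twelve soil extractions, six per date, plus our routine blanks and spikes. Compare the fractions remaining, treating each lysimeter as one replicate.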